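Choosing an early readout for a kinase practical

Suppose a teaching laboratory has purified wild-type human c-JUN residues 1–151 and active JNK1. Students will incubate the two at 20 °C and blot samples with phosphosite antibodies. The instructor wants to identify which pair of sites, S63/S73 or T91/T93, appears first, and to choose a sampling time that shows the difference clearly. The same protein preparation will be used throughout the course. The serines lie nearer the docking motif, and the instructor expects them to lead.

That expectation is correct, and an ordinary time course will supply the sampling time.

Reasoning from distance causes trouble when sites or docking motifs are to be moved. In purified c-JUN, local sequence outweighs distance among sites downstream of the motif, so a fast segment stays ahead when placed farther away. Because laboratories differ in their findings on this point, anyone redesigning a substrate should first compare its kinetics with those of a version whose segments have traded places.

Here the protein is wild type and stays that way. S63 and S73 have both the favourable sequence and the nearer position, and the instructor has no need to know which is responsible. Proceed as follows.

1. Confirm that each antibody recognises phosphorylated c-JUN and gives negligible signal with untreated protein.
2. Prepare a reference sample by prolonged incubation with JNK1, and verify that phosphorylation is complete, for example by mass spectrometry.
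3. Equilibrate the substrate in kinase buffer containing magnesium and excess ATP at 20 °C. Remove a zero-time sample, and set aside a control that will receive no enzyme.
4. Add JNK1 and withdraw equal aliquots at doubling intervals, such as 1, 2, 4, 8, 16, 32 and 64 minutes. Stop each immediately in SDS sample buffer and heat it.
5. Blot for the phosphosites and for total c-JUN, keeping the signals within the linear range.
6. Correct for loading and divide each signal by that of the reference with the same antibody. Raw band intensities cannot be compared between antibodies.
7. Plot these fractions against time. If the first sample is already near its plateau, repeat with less kinase.

Use S63/S73 as the early pair, and have the class sample at a time when the serine signals are strong and the threonine signals are still weak.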